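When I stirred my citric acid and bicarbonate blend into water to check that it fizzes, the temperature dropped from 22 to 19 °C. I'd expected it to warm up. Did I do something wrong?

No, you did nothing wrong. Citric acid and sodium bicarbonate absorb heat as they dissolve and react, so the water cools, and a drop of 3 °C is perfectly normal for a few grams of blend in 100 mL.

Expecting warmth was reasonable, because neutralising an acid with something like sodium hydroxide does release heat. With bicarbonate, dissolving the crystals and releasing carbon dioxide take in more heat overall than is given back. The reaction still goes readily because making a gas brings a large increase in entropy.

If it fizzed briskly, carry on and use the rest, keeping it tightly closed and dry so that it doesn't react in the jar. For a handy check on later batches, use the same powder weight, water volume and starting temperature in an insulated cup, and note the fizzing time and temperature drop. Weaker fizzing with a smaller drop suggests that moisture has already used up some of the blend.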